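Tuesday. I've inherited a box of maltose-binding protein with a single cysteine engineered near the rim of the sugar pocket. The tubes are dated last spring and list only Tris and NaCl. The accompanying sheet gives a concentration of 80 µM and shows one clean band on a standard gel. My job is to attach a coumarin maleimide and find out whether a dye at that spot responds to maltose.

That cysteine may have formed disulfide dimers by now, and TCEP doesn't always break them. I'll run a nonreducing gel with and without 10 mM DTT (30 minutes, room temperature) and proceed only once it's essentially all monomer. Then I'll desalt well and label straight away with fivefold dye for two hours at room temperature, pH 7.4. Pushing overnight could label lysines and still give a maltose response, which would fool me. I need tryptic peptide mapping by tandem MS to show that only the cysteine carries coumarin.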